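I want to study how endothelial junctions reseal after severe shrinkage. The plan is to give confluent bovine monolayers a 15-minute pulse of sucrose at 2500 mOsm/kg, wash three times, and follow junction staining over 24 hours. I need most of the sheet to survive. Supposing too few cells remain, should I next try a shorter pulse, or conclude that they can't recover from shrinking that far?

Either move would assume that the tool did nothing except apply the intended stress. When only one tool has been tried, its side effects and the stress rise together, and a failure cannot be assigned to either. Here the tool is sucrose, and you could end up declaring a degree of shrinkage lethal when some of the loss came from the solution or its removal.

Attached endothelial cells sometimes do worse in sucrose than in NaCl of the same nominal osmolality. Thick solutions pulling cells away during washing is one unproven explanation. Experience elsewhere is mixed, so treat this as something to test.

Keep the 15 minutes, and try matched sucrose and NaCl series next, from 500 to 4000 mOsm/kg in steps of 500, using the same buffer and washes. Check the osmolalities, inspect for detachment, and measure resazurin before and a day after against isotonic controls. Similar losses would support your shrinkage interpretation. Better survival in salt would point to an additional effect, though it would not prove that those cells shrank equally, since salt may enter them. For the junction study, use the strongest pulse that leaves the sheet intact in both series.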